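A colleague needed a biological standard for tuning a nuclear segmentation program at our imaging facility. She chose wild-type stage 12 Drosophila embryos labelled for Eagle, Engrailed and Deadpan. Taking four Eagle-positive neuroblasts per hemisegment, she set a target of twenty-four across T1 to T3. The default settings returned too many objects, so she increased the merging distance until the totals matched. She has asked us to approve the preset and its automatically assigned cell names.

The preset should wait, because the expected total is thirty. At this stage each thoracic hemisegment has five Eagle-positive neuroblasts. The familiar set of four applies to the abdomen, provided its NB6-4 glioblast is counted. Tuning to twenty-four rewards the program for losing one real cell in five, and the larger merging distance may be fusing true neighbours.

The names need revisiting too. The additional cell, provisionally NB3-4, lies at row three, column three, where an atlas would put NB3-3. Thoracic NB3-3 is the next cell laterally, and none of her stains distinguishes the two.

She should rebuild the reference by hand as follows.

1. Prepare wild-type stage 12 embryos with Msh added to Eagle, Engrailed and Deadpan. Deadpan helps exclude progeny, but Msh takes priority if channels are short and names are required.
2. Annotate the two posterior Engrailed-positive cells as NB6-4 and NB7-3.
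3. Find the Msh-negative cell among the three remaining thoracic neuroblasts and annotate it as NB3-3. An Ems stain gives positive confirmation.
4. Annotate the Msh-positive cell directly medial to it as NB3-4. Unlike NB3-3, this cell also expresses Eyeless.
5. Annotate the Msh-positive cell anterolateral to NB3-3 as NB2-4.
6. Inspect abdominal segments in the same specimens, avoiding the terminal ones. They should show no neuroblast carrying both Eagle and Msh medial to NB3-3.
7. Retune the program against individual annotated nuclei. Examine thoracic counts of four for misses or merges, and read a fifth object's markers before rejecting it.

Thirty should not become a forced total either. The evidence for the fifth cell is thin on how often it is detectable, so her manual annotations must supply that rate. The exported labels should include marker states, since other maps mean something different by NB3-4.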